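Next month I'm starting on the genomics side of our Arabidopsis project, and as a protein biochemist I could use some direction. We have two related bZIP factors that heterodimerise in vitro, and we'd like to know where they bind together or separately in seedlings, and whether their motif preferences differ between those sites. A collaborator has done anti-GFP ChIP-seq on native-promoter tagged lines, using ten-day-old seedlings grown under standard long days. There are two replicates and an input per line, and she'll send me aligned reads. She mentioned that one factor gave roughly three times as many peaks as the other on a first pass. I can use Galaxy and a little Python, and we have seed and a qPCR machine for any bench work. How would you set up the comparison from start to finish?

I'd build one common set of sites, compare the factors' signal across it, and then compare motifs. Simply overlapping peak lists would mislead, because the threefold difference could reflect expression, IP efficiency or false peaks.

Ask for BAM files, the genome version and whether the tagged proteins complement their mutants. In Galaxy, remove duplicates, organellar reads and alignments below MAPQ 30. Call each replicate against its input with MACS2, using a genome size of 1.2e8 and q of 0.05. Check replicate correlation, the fraction of reads in peaks and known targets in IGV. Exclude Arabidopsis greenscreen regions, which are recurrent artefacts.

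Keep peaks found in both replicates of either factor, and overlap them with a public DNase-seq or ATAC-seq map from similarly grown seedlings. Most bZIPs bind open chromatin, so peaks outside it may be false despite good q values. Set those aside for both factors, but reconsider if they are rich in motifs or validate by qPCR, since whole-seedling maps can miss sites open in only a few cells.

Count reads in 200 bp summit windows with DiffBind. Normalise to background bins and plot one factor against the other. A single diagonal cloud suggests the same sites with different ChIP strength, while separate arms suggest preferences. Call sites preferential at FDR below 0.05 and at least a twofold difference, trusting most those that also survive normalisation to reads in peaks. Call them shared when both factors enrich without a clear preference, and leave weak sites unclassified.

Run STREME on 100 bp around the summits in each class, then compare classes directly, matching peak strength and promoter proximity. Many plant bZIPs share a core motif, so examine flanking bases and half-site spacing. Use CentriMo to check that motifs are central, and ChIPseeker to assign nearby genes.

Validate three or four sites per class, several set-aside peaks and two unbound regions by ChIP-qPCR on three fresh seedling batches, harvested at your collaborator's time of day. Include untagged plants for background and an anti-GFP western to compare protein levels.

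Shared peaks won't prove heterodimer binding, since the factors could occupy them in different cells. ChIP in the partner's mutant tests dependence, so start those crosses early. For a quicker answer on sequence preference, run EMSAs with each protein alone and mixed, using different-sized constructs to resolve the heterodimer.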